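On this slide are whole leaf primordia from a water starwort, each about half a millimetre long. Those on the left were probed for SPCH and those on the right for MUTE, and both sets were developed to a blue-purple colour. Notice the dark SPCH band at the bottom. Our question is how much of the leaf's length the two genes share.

Map both genes with tyramide-amplified fluorescence, even though they are on separate leaves. The colour reaction can miss scattered SPCH cells above that band, making the shared stretch look too small. Detect each DIG probe with antibodies carrying peroxidase, develop with fluorescent tyramide, and clear for two days in ClearSee with 1% Calcofluor White. Take confocal stacks from base to tip, score cells against blank sense controls, and compare their relative positions. Evidence for the discrepancy is limited, so let this comparison decide whether your pale regions contain expressing cells.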